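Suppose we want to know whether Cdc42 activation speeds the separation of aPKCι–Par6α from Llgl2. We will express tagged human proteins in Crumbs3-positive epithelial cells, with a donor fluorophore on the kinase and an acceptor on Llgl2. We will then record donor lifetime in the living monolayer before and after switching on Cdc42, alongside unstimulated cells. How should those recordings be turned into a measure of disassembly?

Begin with the signal. A donor close to an acceptor decays faster, so the amplitude of the short-lifetime component tracks the bound fraction, B. With an effective association rate a and a release rate k,

dB/dt = a(1 − B) − kB.

If the rates are roughly constant after stimulation, B approaches a/(a + k) at an observed rate of a + k. A falling signal therefore reports net disassembly.

Next, ask whether sample handling has altered k. It can in washed immunoprecipitates, where ATP alone releases most of this kinase within minutes at 16 °C, plausibly because isolation has removed bound ADP. Such beads need preloading with ADP and Mg²⁺ before one judges whether Cdc42 and Crumbs3 are required.

Here the complex stays inside living cells, surrounded by their own nucleotides and magnesium. No wash intervenes, and there is nothing to put back.

Use the ordinary analysis: calibrate with donor-only cells, estimate B over time, and compare the size and speed of its decline with the unstimulated controls.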